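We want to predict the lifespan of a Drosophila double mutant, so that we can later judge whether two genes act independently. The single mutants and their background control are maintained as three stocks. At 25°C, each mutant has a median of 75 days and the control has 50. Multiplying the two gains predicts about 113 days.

Both gains rest on one 50-day control, although healthy flies can reach 70–90. Suppose Nora virus, common and often symptomless, removes a fraction f of normal lifespan L. An uninfected, neutral mutant then appears to gain L/[L(1−f)] − 1 = f/(1−f). Setting f to one third yields both 50% gains, and the prediction collapses to 75 days.

Because f is poorly established, remeasure before multiplying. Check all three stocks by RT-qPCR, bleach their embryos (3%, three minutes), rinse, and restore bacteria without untested feces. Retest offspring and aged cohorts for reinfection, then use the clean medians.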